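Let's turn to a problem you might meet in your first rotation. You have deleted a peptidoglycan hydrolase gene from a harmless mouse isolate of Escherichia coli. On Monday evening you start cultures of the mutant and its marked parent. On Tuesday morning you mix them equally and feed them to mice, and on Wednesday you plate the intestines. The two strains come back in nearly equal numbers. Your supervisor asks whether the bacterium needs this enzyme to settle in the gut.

If you answer "no," you may be dismissing a gene with a large effect. Tuesday's cells were in stationary phase, and some wall mutants are deformed while growing yet look normal once they stop. A disadvantage of tens of fold can then appear to be less than twofold.

Won't they grow in the mouse anyway? Yes, but they may face bile first and resume dividing somewhere safer. That explanation is unproven, and we don't know how common the masking is, so you test your own strain.

First, put mutant and parent under the microscope in exponential and stationary phase, and compare length, width, and branching. Use the medium you dose from, since medium affects severity. Expression data won't do, because expression can hold steady while shape changes.

Second, and this is the heart of it, run two competitions. One group of mice gets both strains in stationary phase, and the other gets both in exponential phase. Your mutant may lag, so harvest each strain by its own growth curve, and look at the cells you actually give.

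Third, keep handling and live dose equal between groups. Calibrate with colonies, because misshapen cells can mislead the spectrophotometer.

Fourth, calculate each mouse's competitive index: mutant over parent recovered, divided by mutant over parent plated from that mouse's inoculum. Test the log indices of one group directly against the other. The ratio of the geometric means estimates the effect of starting phase.

Fifth, compete those same mixtures in broth to catch general growth or handling costs, and measure survival after brief bile exposure in each phase to look for fragility.

Now you can answer. If the groups differ, the defect depends on inoculum phase. If both sit near one, the gene contributes little in these mice at one day. Until then, give your stationary-phase index and say that exponential cells were not tested.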